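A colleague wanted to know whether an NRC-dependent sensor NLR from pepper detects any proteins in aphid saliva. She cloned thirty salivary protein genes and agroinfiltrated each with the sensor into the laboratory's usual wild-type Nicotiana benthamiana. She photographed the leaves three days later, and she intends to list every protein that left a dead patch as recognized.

That list cannot be trusted yet. A pepper sensor may activate N. benthamiana's own NRC helpers without any aphid protein, even from a weaker promoter. She should express it alone in wild type and nrc2/3/4 knockouts. If only wild type dies, the helpers need replacing, since adding a pepper helper leaves the resident ones active. In the knockout, she should find a pepper NRC that stays quiet with her sensor yet supports a known sensor and effector. She can then deliver that NRC, her sensor and one salivary protein in each knockout patch.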